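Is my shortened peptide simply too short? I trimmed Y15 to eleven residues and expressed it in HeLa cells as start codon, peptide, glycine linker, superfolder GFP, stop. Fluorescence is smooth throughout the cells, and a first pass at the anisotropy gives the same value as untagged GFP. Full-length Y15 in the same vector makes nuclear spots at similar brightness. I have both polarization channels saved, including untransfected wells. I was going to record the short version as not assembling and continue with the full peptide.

Yes, that is the right reading, and you can continue with full-length Y15.

A negative result can mislead when the tag sits at the extreme C-terminus, where even intact Y15 can assemble poorly. The remedy then is to move it to the N-terminus or add HA after it. Your peptide already comes directly after the start codon, so there is nothing to rearrange and no reason to add a tail.

Smooth fluorescence can also hide small clusters, particularly with a strictly monomeric cargo. Those would lower anisotropy, however, and your cargo evidently forms spots when its tag works.

Finish the analysis in the ordinary way.

1. Select cells in the same brightness range for each construct, since assembly depends on expression.
2. Measure background in the untransfected wells and subtract it separately from each polarization channel.
3. Calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥). Here I∥ and I⊥ are the corrected parallel and perpendicular intensities, and G accounts for detector bias.
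4. Compare the values with untagged GFP and with Y15 carrying a central proline, which disrupts the β-strand. A working superfolder GFP fusion should give around half the control value, because neighboring fluorophores transfer energy. A nonassembling fusion should stay near the controls.
5. Spin down lysates and compare pellet with supernatant. Expect something over half of a working fusion in the pellet, with nonassembling protein remaining mostly soluble.
6. If these checks agree, record that the short version shows no detectable assembly at the expression levels you used.

Length is a sufficient explanation. Tags of eleven residues or fewer are expected to stay diffuse, and thirteen generally needs high expression to give puncta, so keep all fifteen. The nuclear location of your spots is also normal for this fusion. Add a nuclear export signal only if you need them in the cytosol.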